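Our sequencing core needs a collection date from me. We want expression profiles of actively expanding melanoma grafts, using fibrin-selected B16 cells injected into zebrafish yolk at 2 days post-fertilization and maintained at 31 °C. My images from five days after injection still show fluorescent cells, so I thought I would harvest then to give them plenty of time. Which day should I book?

Hold the booking, because you might sequence survivors of rejection. These cells can more than double by day 3, then plummet by day 4. Dexamethasone prevents the fall, hinting at host immunity. However, experience varies between labs, and some yolk grafts never expand.

Check yours by imaging yolk and perivitelline grafts daily under matched conditions. Track area × mean fluorescence, summed across deposits and divided by its starting value. Harvest at a site and time where that ratio is still climbing, ahead of the peak if there is one.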